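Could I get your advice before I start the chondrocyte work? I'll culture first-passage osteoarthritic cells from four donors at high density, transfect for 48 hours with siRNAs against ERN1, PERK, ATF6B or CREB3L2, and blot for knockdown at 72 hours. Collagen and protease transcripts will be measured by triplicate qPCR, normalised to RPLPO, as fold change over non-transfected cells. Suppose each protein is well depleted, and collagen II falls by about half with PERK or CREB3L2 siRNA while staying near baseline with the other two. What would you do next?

My first thought is that the comparator is non-transfected cells, so could transfection itself be lowering collagen II? Lipid and duplex RNA can stress chondrocytes, but that would have to halve the transcript in two groups while sparing the other two. The ERN1 and ATF6B cells went through the same procedure, achieved knockdown and stayed near baseline, so they argue strongly against a general transfection effect. They also argue against ordinary dedifferentiation in culture, which all groups share.

What they cannot exclude is an effect peculiar to an individual siRNA sequence. A twofold change is within the reach of off-target silencing, and a good blot only tells me that the intended protein went down. Still, both hits make biological sense, since PERK and CREB3L2 help secretory cells cope with a heavy matrix load. I would lean towards real effects that need one confirmation.

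I would therefore provisionally conclude that PERK and CREB3L2 support collagen II expression in these cells, and next repeat those two knockdowns with independent, non-overlapping siRNAs in the same donors. I would include a non-targeting duplex and check viability, adding rescue with an siRNA-resistant construct if the sequences disagree. If the fall holds, I would measure secreted and intracellular collagen II protein, along with SOX9, ACAN and COL1A1, to distinguish a selective effect from broader loss of chondrocyte phenotype. ATF4 and SEC23A, as downstream readouts of PERK and CREB3L2 respectively, and a double knockdown would then help show whether the two act through a shared route.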